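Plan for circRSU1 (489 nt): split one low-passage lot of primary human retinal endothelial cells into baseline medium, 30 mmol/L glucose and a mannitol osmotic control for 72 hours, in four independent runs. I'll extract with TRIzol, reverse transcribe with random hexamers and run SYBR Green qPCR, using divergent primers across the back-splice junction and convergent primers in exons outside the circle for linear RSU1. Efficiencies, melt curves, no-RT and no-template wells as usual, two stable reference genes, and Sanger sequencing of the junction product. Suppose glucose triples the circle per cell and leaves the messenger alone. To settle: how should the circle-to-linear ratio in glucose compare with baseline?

Let's start with what each primer pair counts. The divergent pair sees the back-splice junction, and the convergent pair sits outside the circle, so extra circle cannot leak into our denominator.

Could reverse transcription distort the numerator? An enzyme that travels one or two kilobases could lap a 489 nt circle roughly two to four times, copying the junction on each pass. That could inflate the absolute ratio, but the circle is the same in every condition. The factor cancels unless glucose changes the copies made per molecule, and there is little reason for that in purified RNA at matched input.

Could something run out? A typical reaction holds roughly 10¹³ hexamers and 10¹⁵ or more nucleotides, against perhaps 10⁵ to 10⁷ circles. Tripling such a rare template uses essentially none of that supply. Any difference in cell number or RNA yield also cancels, because we read both targets from the same cDNA.

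So we expect the circle-to-linear ratio in glucose to be about three times baseline. At near-perfect efficiency, the circle Cq minus the linear Cq falls by about 1.6 cycles, while reference-normalised linear RSU1 stays flat. Mannitol should match baseline if the effect is not osmotic.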